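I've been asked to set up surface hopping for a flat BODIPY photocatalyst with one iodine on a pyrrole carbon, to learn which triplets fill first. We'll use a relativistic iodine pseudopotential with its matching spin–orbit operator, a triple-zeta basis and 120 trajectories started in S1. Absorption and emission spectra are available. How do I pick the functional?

Most people would worry about relativity at iodine, but the pseudopotential and its operator already provide for that. What bothers me is judging a model by its bright states when dark ones may carry the process. Errors differ with the type of state, and a strongly coupled partner brought too close mixes in far too much while the spectrum still looks fine.

My low ππ* states hardly couple to one another. The large couplings are to iodine lone-pair nπ* states, roughly 2 eV above S1. These involve charge transfer, and B3LYP, the likely winner on the spectra, lowers them by more than 1 eV. I could end up reporting a route that the functional had exaggerated.

I'll therefore select on the nπ* and C–I σ* energies. That means an ADC(2) reference of around ten singlets and ten triplets, enlarged until both types show up, and a comparison by orbital character. I'll discard functionals that sink them, even if the survivors overshoot S1 by 0.4 eV. M06-2X and Tamm–Dancoff BHLYP are the first candidates, and I'll propagate enough states to include the strong partners.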